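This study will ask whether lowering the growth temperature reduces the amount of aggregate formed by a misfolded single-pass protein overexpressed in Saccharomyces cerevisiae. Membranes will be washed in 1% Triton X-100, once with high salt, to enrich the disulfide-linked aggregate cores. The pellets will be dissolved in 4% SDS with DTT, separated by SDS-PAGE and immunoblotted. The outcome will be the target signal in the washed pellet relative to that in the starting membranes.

Sample preparation was reviewed against the final solvent, because the outcome depends on getting the pelleted target into solution. Triton and salt washes make aggregates of this kind larger and resistant to the urea, thiourea, CHAPS and DTT mixture used for isoelectric focusing. A study that relied on that mixture would lose its target to the final pellet and would have to omit the detergent.

Here the pellets go into SDS with reductant, which dissolves the aggregates even after Triton treatment. The washes therefore do a useful job, removing lipid and much of the host membrane protein from the cores we want to measure.

Cultures from each temperature will receive identical wash volumes, times and spins. An aliquot of membranes will be reserved before washing and dissolved in the same reducing SDS buffer. Matched proportions of that input and the washed pellet will be run on one gel, with bands measured within the linear range of detection. We will compare pellet-to-input ratios across independent cultures, retaining the Triton and salt washes as specified.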